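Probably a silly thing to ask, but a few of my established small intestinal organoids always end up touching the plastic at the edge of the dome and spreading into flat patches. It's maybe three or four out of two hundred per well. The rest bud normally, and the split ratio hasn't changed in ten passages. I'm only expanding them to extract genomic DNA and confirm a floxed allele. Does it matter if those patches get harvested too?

No, it doesn't matter, so harvest them with the rest. The flat patches are the same epithelial cells with the same genotype, and they have simply attached and spread where the matrix is thin. Three or four out of two hundred is normal in a healthy culture. If they stay stuck when you lift the dome, you can leave them behind, because one well gives plenty of DNA for PCR.

For the harvest, I'd do the following:

- Break up the dome in about 1 mL of ice-cold PBS and spin at 300 to 500 g for five minutes at 4°C.
- Remove the supernatant and any clear gel above the pellet, washing once more if much remains. The matrix is mouse-derived and can carry traces of DNA, so washing helps avoid a faint wild-type band.
- Use your usual column kit or proteinase K lysis, eluting in about 50 µL if you use a column. With a crude lysate, inactivate the proteinase K at 95°C for ten minutes so it doesn't digest the polymerase.
- Run 10 to 50 ng per PCR alongside known floxed, wild-type and water controls. An ear clip from the donor mouse is ideal if you still have one.

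Primers flanking one loxP site will give a slightly larger band for the floxed allele, which usually resolves well on a 2% gel. The pellet also keeps at -20°C if you'd rather extract another day.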